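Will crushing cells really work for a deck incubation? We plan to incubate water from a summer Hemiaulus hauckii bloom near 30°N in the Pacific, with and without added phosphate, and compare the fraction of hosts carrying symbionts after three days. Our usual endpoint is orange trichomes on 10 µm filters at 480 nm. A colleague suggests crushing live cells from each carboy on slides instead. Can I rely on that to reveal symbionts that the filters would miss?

Tease the contents apart after lightly crushing each cell, and call it negative only once they are dispersed. Done that way, yes, crushing reveals symbionts that filters miss. Simply moving cells to glass usually fails, because most intact cells still hide them.

Without this step, both treatments could read zero with nearly every host occupied. The symbiont in these blooms can fluoresce red and be invisible on filters, for reasons that remain unknown. Seeing orange Richelia in another diatom in the carboy would not validate those zeros.

Work on live material, using transmitted light and epifluorescence that passes red, and count trichomes with heterocysts whatever their colour. The evidence is informal, so at the start compare about 30–50 cells from several chains each way: filtered, intact on glass and crushed. Crushing destroys the cells and gives no count per litre, so take fresh subsamples at each time point and count hosts separately if you need concentrations.

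For your endpoint, divide positive cells by cells scored in each carboy, and compare treatments on those crushed-cell fractions.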